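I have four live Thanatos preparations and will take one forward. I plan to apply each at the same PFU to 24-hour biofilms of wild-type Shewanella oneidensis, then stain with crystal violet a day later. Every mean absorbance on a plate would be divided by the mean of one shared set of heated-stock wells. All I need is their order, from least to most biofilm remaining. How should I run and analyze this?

Dividing by heated-stock wells is the usual approach, and its weakness is that heated stock may itself increase biofilm. That would exaggerate removal or hide stimulation. Results differ between labs, so anyone measuring the size of a change should check their stock against an equal volume of plain medium.

You, however, want only an order, for one strain at one time point with one shared denominator. Dividing four values by the same positive number cannot rearrange them. Your design is sound whatever the heated stock does, so proceed as follows.

1. Heat the control aliquot at 75°C for 60 minutes and verify that it makes no plaques.
2. Fill replicate wells with 200 µL of culture at an OD600 of 0.15, leaving some with sterile medium as blanks. Grow without shaking for 24 hours.
3. Adjust each live preparation to about 10^6 PFU in 10 µL. Dilute the heated aliquot as you do its parent stock.
4. Add 10 µL per well. Keep all five groups on the same plate, spread so that none sits only along an edge.
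5. After another 24 hours, remove the liquid, rinse gently and stain with crystal violet. Wash away excess dye, dissolve what remains and read the absorbance.
6. Subtract the blank, average each group, and divide each live mean by the shared heated mean. Label these values as relative to heated stock.
7. Sort the four ratios from lowest to highest, and repeat with fresh cultures for three independent experiments in all.

Take forward the preparation that consistently gives the lowest ratio. If the best two trade places between experiments, treat them as tied and choose the one that is easier to prepare.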